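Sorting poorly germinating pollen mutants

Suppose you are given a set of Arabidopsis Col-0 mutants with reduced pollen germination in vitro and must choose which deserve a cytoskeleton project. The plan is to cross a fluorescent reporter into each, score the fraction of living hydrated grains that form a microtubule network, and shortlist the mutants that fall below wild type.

Crossing in tagged tubulin is routine, but it looks largely diffuse even in healthy Arabidopsis grains, so normal and defective networks could score alike. EB1 fusions also leave the network unlabelled.

1. Choose LAT52::mCherry-MBD as the donor, because its MAP4 microtubule-binding domain reveals filaments in grains as well as tubes. A moderately bright homozygous line is adequate.
2. Test two or three lines before crossing, because these markers behave differently in different labs. In grains hydrated for 10 to 30 minutes, require filaments that are abolished by 15 minutes in 1.5 μM oryzalin and spared by DMSO.
3. Match the donor against wild type for immunostaining, germination, tube growth and fertility, so that reporter effects are not blamed on a mutation.
4. Cross that one donor to every mutant and score the central cage at matched times after hydration. Dry grains are diffuse and the first signal is faint, so premature scoring misses networks.
5. Shortlist the mutants that form cages less often than wild-type siblings carrying the same insertion.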